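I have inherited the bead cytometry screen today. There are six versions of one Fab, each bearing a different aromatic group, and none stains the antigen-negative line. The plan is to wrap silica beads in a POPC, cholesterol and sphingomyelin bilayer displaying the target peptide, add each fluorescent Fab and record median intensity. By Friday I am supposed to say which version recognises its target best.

What else could brighten a bead? The aromatic groups could lodge in the bilayer itself, probably where cholesterol's small headgroup leaves hydrophobic patches. I might simply select the greasiest Fab. Clean cells don't reassure me, since they have a glycocalyx and my beads don't. I'll imitate it with DSPE-PEG2000, trying 0–5 mol% on peptide-free beads and taking the smallest amount that puts my stickiest conjugate at unmodified Fab background. Around 3 mol% is my guess, borrowed from limited vesicle evidence. Only then will I add peptide and rank them.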